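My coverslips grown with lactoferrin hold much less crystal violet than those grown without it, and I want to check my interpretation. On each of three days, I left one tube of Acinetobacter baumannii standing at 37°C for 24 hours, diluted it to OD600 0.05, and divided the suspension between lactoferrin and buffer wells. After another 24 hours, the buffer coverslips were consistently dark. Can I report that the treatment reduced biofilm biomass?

Yes, you can. A misleading difference can arise when one group is seeded from a shaken starter and the other from a still one, because shaken A. baumannii goes on to form much less biofilm on glass even at matched OD. In each of your runs, both groups came from a single standing tube, so starter history cannot explain the gap. Subtract the blanks, express each treated reading relative to that day's buffer control, and report the mean and spread as reduced stained biomass on glass at 24 hours.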